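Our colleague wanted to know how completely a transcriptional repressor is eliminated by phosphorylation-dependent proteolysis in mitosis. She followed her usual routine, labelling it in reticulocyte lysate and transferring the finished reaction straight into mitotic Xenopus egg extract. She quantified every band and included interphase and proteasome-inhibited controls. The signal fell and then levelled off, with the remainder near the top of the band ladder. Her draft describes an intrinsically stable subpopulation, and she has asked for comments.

The quantification and controls are sound, but the stable subpopulation could partly be a product of substrate preparation. Reticulocyte kinases can phosphorylate a protein as it is made. Where partial phosphorylation promotes destruction and extensive phosphorylation prevents it, those molecules enter the extract already close to safety. None of her controls tests this.

She should divide a fresh translation and give one part 30 minutes at 37°C with agarose-bound alkaline phosphatase, enough to leave only the fastest band. A second part should stay untreated, and a third should receive plain beads. All three then go through desalting spin columns, so that the immobilised enzyme stays out of the extract. She should assay matched counts and lysate volumes side by side, using 2 µL per 18 µL of extract at 25°C, and quantify as before.

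A later top band and a lower plateau specific to the phosphatase portion would mean that her draft underestimates degradation. Matching curves would clear her routine of this bias. The precedent is limited to one factor, so she should repeat the comparison in several extracts and avoid inferring protection in cells.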